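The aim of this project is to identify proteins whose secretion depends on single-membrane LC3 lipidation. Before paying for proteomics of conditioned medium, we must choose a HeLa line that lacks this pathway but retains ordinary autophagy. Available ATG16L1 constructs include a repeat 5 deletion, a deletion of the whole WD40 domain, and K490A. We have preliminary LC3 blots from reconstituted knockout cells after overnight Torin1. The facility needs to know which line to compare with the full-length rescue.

K490A will be our first choice, subject to the checks below. Any canonical autophagy defect could alter secretion and be wrongly credited to single-membrane lipidation.

1. We will classify the constructs first, because this matters most. The repeat 5 deletion is excluded from proteomics. Although it is the smaller deletion, it breaks the seven-bladed propeller and should leave both pathways nearly inactive. Bafilomycin cannot restore LC3-II that was never made. Whole-domain removal is less damaging, but can delay canonical autophagy by hours and suppress basal turnover. Our overnight blots could miss both defects.

2. We will use stable, expression-matched lines, including knockout, full-length and whole-domain deletion controls. The full-length rescue must resemble parental cells, since overexpression can inhibit autophagy.

3. We will sample starvation and Torin1 responses at 0, 1, 3, 6 and 12 hours, adding 24 hours for Torin1. Flux will be loading-normalized LC3-II with bafilomycin minus that without. Early samples will expose delays, and late ones will separate slow lines from inactive ones.

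4. We will measure basal degradation by labeling with azidohomoalanine for 18 hours, chasing for two hours, and reading the remaining label 12 hours later. Greater retention means less degradation. Untreated lines will be compared directly, since scaling each to its own control would erase the defect.

5. We will co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Weak FIP200 or WIPI2 binding with preserved ATG5 binding will suggest faulty recruitment. A propeller remnant can prevent FIP200 binding even with the site present, so such a loss will not establish a role for repeat 5.

6. We will submit K490A only if its canonical flux and basal turnover match the rescue and its single-membrane lipidation is impaired.

These expectations rest on limited HeLa evidence, and other labs find whole-domain removal largely harmless. Our own time courses will determine whether the truncation can serve as a supporting line.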